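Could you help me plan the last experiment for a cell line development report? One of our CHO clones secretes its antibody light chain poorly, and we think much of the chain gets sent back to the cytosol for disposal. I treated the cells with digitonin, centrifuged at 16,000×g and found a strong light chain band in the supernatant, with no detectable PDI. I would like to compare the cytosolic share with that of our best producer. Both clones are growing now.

Light chain travelling toward the Golgi sits in vesicles that escape your spin and carry little PDI, so your band gives only an upper bound on free chain extracted. For each clone, save some supernatant and centrifuge the rest at 100,000×g for 30 minutes at 4°C. Confirm that ERGIC-53 has left the liquid while Hsp90 remains. Then challenge both supernatants with trypsin, with and without Triton X-100. Chain digested only with detergent was enclosed. Compare the clones using final supernatant / (final supernatant + both pellets), corrected for cell equivalents.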